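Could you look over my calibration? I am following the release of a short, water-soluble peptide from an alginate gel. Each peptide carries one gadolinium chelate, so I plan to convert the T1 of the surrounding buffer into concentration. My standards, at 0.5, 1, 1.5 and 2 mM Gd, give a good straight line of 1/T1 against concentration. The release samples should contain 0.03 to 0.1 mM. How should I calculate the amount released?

A relaxation rate is linear in concentration only while relaxivity stays constant. Even hydrophilic peptide chelates may self-associate and tumble more slowly, which can roughly double r1 between tens of micromolar and a few millimolar. Your narrow series could look straight despite this, and its slope would make you underestimate release.

Make about eight standards from 0.02 to 2.5 mM, using a stock assayed for Gd. Match the buffer, temperature and field to your samples. For each standard, calculate r1 = [1/T1 − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd. Replicate the blank and the lowest standards, where small rate errors matter most.

Plot these values against log concentration with error bars. If they are constant, use one slope. If they climb, read your unknowns from the measured curve of rate against concentration, using the standards that bracket them.

The evidence for association is indirect and covers few peptides, so yours may be unaffected. The wider series will tell you.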